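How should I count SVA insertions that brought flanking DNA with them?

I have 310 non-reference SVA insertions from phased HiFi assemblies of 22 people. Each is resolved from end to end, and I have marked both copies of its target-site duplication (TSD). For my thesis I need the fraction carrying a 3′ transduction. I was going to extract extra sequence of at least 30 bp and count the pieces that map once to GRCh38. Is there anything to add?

Best answer: Drop both filters, because each discards real events. A transduction can be about 9 bp long, often just the parent element's TSD. Longer ones may map repeatedly because sibling insertions in the reference carry the same DNA.

Align each insertion to its subfamily consensus. Keep all non-SVA sequence before the downstream TSD, leaving repeats unmasked and ignoring poly(A) and isolated substitutions in it.

For pieces too short to map, shortlist parents by subfamily and shared variants, then align the whole insertion to each parent with its flanks. The extra bases must match what directly follows that parent's tail, beginning with its TSD, which differs from the new insertion's. Otherwise, mark them unresolved. Expect about N/4^k chance matches for k bases and N parents, and more for A-rich pieces, so test unrelated SVA flanks too.

For longer pieces, discard hits followed by poly(A) or enclosed with an SVA in one TSD pair, since these are probably copies. The origin lacks both features and usually exists in chimpanzee. Give your fraction with and without the short calls.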